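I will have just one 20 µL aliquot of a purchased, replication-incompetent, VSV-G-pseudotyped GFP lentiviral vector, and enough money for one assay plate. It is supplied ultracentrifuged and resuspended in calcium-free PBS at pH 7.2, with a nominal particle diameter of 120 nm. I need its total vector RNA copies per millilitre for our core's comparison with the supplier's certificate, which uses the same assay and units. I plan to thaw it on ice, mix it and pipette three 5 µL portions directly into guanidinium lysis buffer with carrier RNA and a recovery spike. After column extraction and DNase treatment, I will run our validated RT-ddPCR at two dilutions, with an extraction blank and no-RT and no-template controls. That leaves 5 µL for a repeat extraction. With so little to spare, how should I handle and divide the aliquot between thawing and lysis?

The number I need is RNA copies per volume, so a particle that loses infectivity still counts as long as its RNA reaches the lysis buffer. Phosphate buffer can shift in pH during freezing and the envelope may suffer, but one thaw on ice followed by prompt lysis gives nucleases little opportunity. Once the sample is in guanidinium, the RNA should be protected.

Uneven sampling is the next possibility. Particles of 120 nm will not settle appreciably during a thaw, and calcium-free PBS gives no reason to expect a calcium phosphate precipitate that could carry them down. Ultracentrifugation may have left some clumps, and freezing can concentrate material locally, but I am already mixing before sampling. Clumps that enter a portion will dissolve during lysis, and serious unevenness should show as scatter among the three extractions.

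Some vector could stay on the tube wall or pipette tips, and my spike would miss that because it only joins at lysis. However, the stock is concentrated, contact is brief, and each portion makes a single transfer. I expect that loss to be small. Diluting first to get more comfortable volumes would only add plastic and another measurement.

I could recover material from the wall by lysing everything in the supplier's tube, but then the calculation would rest on the fill being exactly 20 µL. An overfill of just 2 µL would inflate the result by a tenth. Measured 5 µL portions give me a known denominator and are well within the range of a small pipette. Later losses are covered by the carrier and spike, and the no-RT control should expose any surviving plasmid DNA.

That leaves the reserve, which may be slightly short after three withdrawals. Refreezing it as intact vector could rupture particles and expose their RNA, making a repeat less comparable with the first extractions. Since I only want it for RNA, I lose nothing by lysing it with the rest.

I am fairly confident the plan is sound. I will thaw on ice, mix gently and pipette the three 5 µL portions straight into lysis buffer. I will lyse the remainder separately at the same time, noting its actual volume, and keep that lysate at −80 °C.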